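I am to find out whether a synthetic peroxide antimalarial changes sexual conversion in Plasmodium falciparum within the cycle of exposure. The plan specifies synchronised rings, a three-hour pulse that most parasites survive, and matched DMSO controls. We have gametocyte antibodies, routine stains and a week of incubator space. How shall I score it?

My choice is how far along to look. Anything inspected early gets credit for steps it may never complete. Microchannels cast in water-softening plastic look excellent until soaking and sealing take much of their depth.

My early inspection would be Pfs16 staining. After rings receive dihydroartemisinin, that marker can become more frequent within the cycle without detectably more gametocytes. Nobody knows why, so for this peroxide it is only a suspicion, but I could wrongly brand it an inducer.

I'll add N-acetylglucosamine after washout, take each arm's day-1 parasitaemia before rupture, and count only unmistakable gametocytes on day-4 Giemsa smears. Conversion will be 100 × day-4 gametocytaemia / day-1 parasitaemia. Staining the same cultures should reveal whether Pfs16 agrees, and a rise in the stain alone stays unconfirmed.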